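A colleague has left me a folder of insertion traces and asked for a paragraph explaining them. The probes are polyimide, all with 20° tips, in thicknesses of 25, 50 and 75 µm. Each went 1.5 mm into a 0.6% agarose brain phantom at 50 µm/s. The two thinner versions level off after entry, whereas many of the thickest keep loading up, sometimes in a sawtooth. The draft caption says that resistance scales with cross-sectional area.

Area alone would not explain why doubling the thickness changes little while the next increase changes the curve's shape. I suspect the gel is breaking differently. At this angle, shanks up to about 50 µm tend to slice straight with little added force. Around 75 µm, they can also form cones and compress the gel, raising the slope by tens of times.

Still, drag can make even a sharp probe's force grow severalfold in deeper insertions, so I need direct evidence before rewriting the caption.

I will sort individual traces by their post-puncture slope divided by their pre-puncture slope, provisionally treating values below about 0.3 as straight. Then I will repeat the insertions on camera with DiI, at 2 mg/mL in ethanol, to see whether the steep runs really branch. I will measure withdrawal in the same runs, since a sizable pull would implicate friction or adhesion.

Other groups' findings are inconsistent, so that thickness boundary needs checking in our gel. Until then, my paragraph will describe the curves and leave their cause open.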